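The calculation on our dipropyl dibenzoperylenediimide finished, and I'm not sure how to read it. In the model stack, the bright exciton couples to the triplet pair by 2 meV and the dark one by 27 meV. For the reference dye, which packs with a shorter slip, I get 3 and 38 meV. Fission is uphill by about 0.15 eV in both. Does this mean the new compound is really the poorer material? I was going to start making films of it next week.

No, those numbers don't establish that it is poorer, and I would go ahead with the films.

The tiny bright-state couplings are expected in a nearly symmetric stack, where the two molecular contributions cancel for one exciton and add for the other. In an H-type stack the dark state lies lower and is populated quickly, so 27 versus 38 meV is the relevant comparison. Check that ordering in both outputs, because it can change with slip.

All else being equal, squaring the couplings makes your compound about half as fast. However, for uphill fission at room temperature, just 18 meV in the energy gap is also worth a factor of two, and your calculated gaps are probably uncertain by 0.1 eV or more. Make sure the 0.15 eV is measured from the lower exciton in each case. Slower fission can also give nearly the same yield: against a 4 ns competing decay, 200 and 400 ps give 95% and 91%. Excimer trapping and triplet separation may matter more.

If either model used hydrogen or methyl caps, check whether the real chains lie over the neighbour's π core. In perylenediimides slipped about 3 Å lengthwise and little sideways, omitting those contacts can reverse a ranking this close. Your larger core may differ, so if the contacts are there, check by rerunning with full chains.

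Make reference films alongside yours, and check by X-ray diffraction that the packing resembles your model, before and after annealing. Then compare triplet rise times and yields by transient absorption, using low fluence to limit singlet annihilation and a sensitised triplet spectrum to distinguish triplets from heating artefacts.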